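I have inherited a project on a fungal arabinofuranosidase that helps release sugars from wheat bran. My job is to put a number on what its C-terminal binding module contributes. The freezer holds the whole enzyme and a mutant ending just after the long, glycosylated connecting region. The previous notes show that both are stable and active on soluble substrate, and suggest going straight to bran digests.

Those checks cannot tell me whether the mutant's leftover linker hampers it on bran, which would flatter the module. I'll also make the naked catalytic domain, keeping a few residues past its last helix to protect stability, and verify its melting temperature.

Then I'll titrate all three and find molar doses giving equal sugar at one time. Naked over whole gives my net benefit for module plus linker. Mutant over naked gives the linker's effect. Others' experience varies, so I need to see whether that ratio really exceeds one here.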